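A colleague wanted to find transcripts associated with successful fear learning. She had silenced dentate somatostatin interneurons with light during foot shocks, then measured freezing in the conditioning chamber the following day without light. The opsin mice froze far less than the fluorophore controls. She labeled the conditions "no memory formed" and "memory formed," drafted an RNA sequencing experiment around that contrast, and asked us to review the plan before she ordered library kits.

Our review focused on the "no memory formed" label, because the whole contrast depends on it. Silencing these interneurons disinhibits some principal cells and probably favors their recruitment into a memory. The chamber alone may fail to reactivate them, although renewed silencing can. She could be sequencing two groups that both learned. Evidence across labs is mixed, so we recommended checking this in a behavioral cohort first.

1. Before conditioning, record three minutes without light and three with it, to see whether silencing itself causes freezing. Include opsin mice that will be shocked without light, alongside identically shocked and illuminated fluorophore controls.
2. About 24 hours after training, test the tethered mice without shocks in both the conditioning chamber and a distinctly novel one. Somatostatin silencing can evoke freezing somewhere new, whereas some manipulations need the original setting. Counterbalance chamber order.
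3. In each chamber, record two minutes off, three minutes on, and two minutes off, using the training fibers, wavelength, and power.
4. Keep the laser-off recall test in the conditioning chamber, running it afterward or counterbalancing its position.
5. For each mouse and chamber, subtract percent freezing in the first off period from percent freezing under light. Compare this change with the fluorophore controls. Plot 30-second bins, looking for onset within about a minute and a decline afterward.

A reversible, pairing-dependent rise in either chamber would change her label to "memory formed but poorly retrieved by natural cues," although it would not show that the memory includes the context. A rise confined to the conditioning chamber would suggest that both state and context are needed. That chamber needs cautious reading, since natural recall can mask a rise and silencing can disrupt recall. Freezing without prior pairing would suggest a direct behavioral effect. Poor recall everywhere, with verified silencing and controls that learned, would be consistent with impaired formation or consolidation, without proving it.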